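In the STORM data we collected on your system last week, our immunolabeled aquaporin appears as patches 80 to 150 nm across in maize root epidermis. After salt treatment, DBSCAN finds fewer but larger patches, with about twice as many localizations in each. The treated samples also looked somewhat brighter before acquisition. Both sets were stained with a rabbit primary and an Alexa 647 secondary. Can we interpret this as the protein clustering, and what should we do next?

Not yet. Clustering is plausible, but the brighter treated samples suggest a competing explanation. More label, from increased abundance or better antibody access, makes DBSCAN merge neighboring patches at fixed settings, giving exactly this result. Repeated blinking and multiple secondaries per primary also make single proteins look like clusters.

I'd start with the existing data:

- Compare localizations per square micron of membrane over equal frame counts. Redistribution alone should leave this roughly unchanged, whereas a doubling points to abundance, labeling or blinking.
- Check raw frames for overlapping blinks, which create false patches, then correct drift and merge consecutive detections.
- Randomly thin the treated data to control density and rerun DBSCAN over several radii, say 20 to 60 nm. Add pair correlation analysis. A difference that survives is encouraging, although thinning doesn't remove blinking artifacts.

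Next, stain both groups together, with at least three independent experiments and plants as replicates. Include a primary dilution series to see whether the difference holds across labeling densities, sparse secondary alone to calibrate blinking, and a no-primary control. A membrane fraction western will help test abundance.

Salt can also trigger aquaporin internalization and plasmolysis, so vesicles or membrane folds could resemble larger patches. Check with a membrane marker and 3D STORM or confocal stacks. For now, report larger apparent patches, without converting localizations into protein numbers.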